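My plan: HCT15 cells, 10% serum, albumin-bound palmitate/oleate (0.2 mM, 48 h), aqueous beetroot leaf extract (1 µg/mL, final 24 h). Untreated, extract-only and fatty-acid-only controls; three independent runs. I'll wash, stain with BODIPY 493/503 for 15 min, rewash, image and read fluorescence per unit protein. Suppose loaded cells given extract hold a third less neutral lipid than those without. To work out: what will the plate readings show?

BODIPY 493/503 partitions into neutral lipid, so fluorescence should follow stored lipid provided the dye supply is adequate. Roughly, a 100 µL well receives 20 nmol of fatty acid, enough for at most 6 µg of triglyceride. Some 50,000 cells storing 20 pg each would hold about 1 µg, or 1 nL, well above the expected unloaded level.

A typical 2 µM stain supplies 0.2 nmol of dye in a volume about 100,000 times that of the droplets. With a rough partition coefficient of 10,000, the droplets take about a tenth of the dye. Stronger partitioning would compress the difference somewhat, but would not erase it. Fifteen minutes is adequate for this small, permeant dye to reach micrometre-sized droplets. Membrane staining and autofluorescence probably matter more: if they make up a quarter of the loaded signal, a one-third lipid loss lowers the total by a quarter.

Beet pigments could absorb or emit near the dye's wavelengths. However, even at 1% of the extract they would be only about 20 to 30 nM, absorbing well under 1% of the light before two rounds of washing. That is far too little to hide or imitate the change, and the extract-only wells check for added fluorescence.

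Toxicity could lower staining by removing cells, but 1 µg/mL is a very low dose of a crude aqueous leaf extract, and oleate buffers palmitate toxicity. Protein normalisation also corrects for simple cell loss. Distorting the result would take substantial injury or selective loss of lipid-rich cells, which is unlikely and should show in the images and protein yields.

The plate should therefore show low fluorescence per unit protein in untreated and extract-only wells, the highest in fatty-acid-only wells, and a clear reduction in loaded wells given extract. Those should read roughly 70 to 80% of the fatty-acid-only value, approaching two-thirds as background becomes small, with fewer or smaller droplets in the images.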